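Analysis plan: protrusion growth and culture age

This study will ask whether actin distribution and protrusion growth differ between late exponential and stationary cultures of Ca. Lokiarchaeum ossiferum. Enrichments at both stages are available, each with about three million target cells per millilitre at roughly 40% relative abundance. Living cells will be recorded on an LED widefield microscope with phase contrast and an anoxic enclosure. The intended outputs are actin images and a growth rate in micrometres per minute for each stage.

The target is an Asgard actin, so a probe's merits in eukaryotes cannot justify its selection. FastAct_X and SiR-actin yield very faint signals in this species. We will use their relative, the original SPY650-FastAct, because it labels cell bodies and active protrusions. Since it also reduces growth speed by about half, each culture will be split into a stained sample for localisation and an unstained sample for rates.

Both stages meet the requirements of more than a million target cells per millilitre and more than 20% abundance. Probe stock will go directly into the stained sample at 1:1,000. All samples will be loaded and sealed anaerobically in glass chambers, without poly-L-lysine, which impedes protrusions and migration. Incubation will last no less than three hours, as briefer staining has not been validated. The dose and timing are working conditions that may not be optimal.

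Recording will take place at about 22 °C under anoxic gas, with frames every 10–30 seconds. Stained cells will receive 50 ms exposures at 640 nm, and unstained cells will be followed by phase contrast.

Before interpreting fluorescence, we will verify that it is absent from unstained cells and from bacterial partners exposed to the probe. Additional aliquots will receive swinholide A. About 50 ng/ml should arrest protrusion growth and migration, while 100–250 ng/ml should weaken fluorescence without eliminating it. Cytochalasin B is excluded because even high doses have little effect.

Every movie will be registered on the cell body. Kymographs drawn along protrusions will give speed as the change in length divided by elapsed time. The comparison of rates between stages will use unstained cells only. We will also report stained speed divided by unstained speed for each stage, because the expected slowdown rests on sparse evidence and cannot serve as a fixed correction.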